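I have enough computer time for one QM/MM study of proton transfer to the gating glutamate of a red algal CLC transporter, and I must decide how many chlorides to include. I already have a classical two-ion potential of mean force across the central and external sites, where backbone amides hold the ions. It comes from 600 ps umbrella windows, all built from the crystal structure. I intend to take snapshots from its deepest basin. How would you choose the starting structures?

First establish whether that basin depends on a side-chain rotamer. A residue can bind chloride through its amide while its side chain, pointing elsewhere, controls how that amide sits. F357 in CLC-ec1 behaves this way. Occasional flips during 600 ps windows can shift a state by several kcal/mol or erase it, so you could include the wrong number of ions. A crystal start offers no protection, because rotamer preference changes with loading.

1. Plot side-chain torsions in each window for all residues lining the sites, including those that contribute only backbone. Look for rare jumps or changes with loading. Torsions that flip many times per window need no restraint.

2. Spend most of your effort on rebuilding the map once per rotamer. Use the same dihedral restraint throughout each set, just strong enough to stop flips. Bias each chloride's axial position separately, at 0.5 Å spacing and 20 kcal/mol/Å², and give each set its own WHAM analysis.

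3. Compute the torsional profile with the sites empty, with each singly filled, and with both filled. Try 10° spacing and 20 kcal/mol/rad², stiffening where barriers go unsampled. Start from each rotamer and extend the runs until they agree.

4. Label each map by rotamer, since their zeros are unrelated. To rank basins across maps, use W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}. Here kT is the thermal energy, pₛ is rotamer s's population at reference ion positions z₀, and Wₛ is its map with the restraint's within-basin bias removed. This relation is standard, but you can verify your result by biasing the torsion as a third coordinate.

5. Confirm that any loading stabilized by a rotamer also favors that rotamer.

Then choose snapshots with a matching occupancy and rotamer. Evidence for this coupling rests mainly on short simulations of one protein with one force field, so let your own trajectories identify the torsion.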